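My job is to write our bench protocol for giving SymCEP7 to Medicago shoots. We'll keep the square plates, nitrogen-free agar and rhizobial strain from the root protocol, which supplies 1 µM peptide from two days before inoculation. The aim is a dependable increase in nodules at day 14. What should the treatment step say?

Both numbers in the old step belong to a particular path through the plant. Slow, inefficient transport calls for a large dose given early, and a shortcut can change both requirements. Root-applied peptide mostly stalls outside the endodermis and takes about 48 hours to show up in the vessels. Petiole application probably lets much more reach CRA2 in the shoot. Copying the concentration would give everyone a protocol that suppresses nodulation, although transport alone wouldn't have told me that.

The known petiole response is promotion at 10 pM to 10 nM, nothing detectable at 100 nM, and fewer, slower nodules at 1 µM. So I'll specify 10 µl of 10 nM on the cotyledon petioles of four-day-old plants, restored to volume daily for five days without runoff. Dosing must begin by inoculation, as the little evidence available says a day afterwards fails. Before circulating it, I'll check tenfold steps from 1 pM to 1 µM against water.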